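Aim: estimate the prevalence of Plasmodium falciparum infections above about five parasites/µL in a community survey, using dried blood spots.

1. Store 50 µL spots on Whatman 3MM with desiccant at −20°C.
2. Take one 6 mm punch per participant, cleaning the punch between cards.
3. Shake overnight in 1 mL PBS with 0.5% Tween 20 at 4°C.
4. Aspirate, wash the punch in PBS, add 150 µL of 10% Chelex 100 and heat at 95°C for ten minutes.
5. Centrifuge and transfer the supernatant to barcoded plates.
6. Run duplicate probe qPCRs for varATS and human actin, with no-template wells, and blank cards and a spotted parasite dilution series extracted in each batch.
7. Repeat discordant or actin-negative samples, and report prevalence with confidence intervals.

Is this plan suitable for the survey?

Whether enough parasite DNA reaches each well is the first thing to work out. A 6 mm punch holds roughly 10 µL of blood, or about 50 parasites at your threshold. If you use around 5 µL of the 150 µL extract, each reaction receives between one and two genome equivalents before losses. That would be marginal for a single-copy target, but varATS has dozens of copies per genome, which disperse as the DNA fragments. Even with fairly poor recovery, you should have several targets per well.

The overnight soak could lose some parasite DNA, and human actin would not reveal a modest loss because host DNA is so abundant. However, your dilution series is spotted and extracted in every batch, so it undergoes the same losses and shows whether detection holds near five parasites per microlitre. Haem or carried-over Chelex could inhibit amplification, but the soak, wash and centrifugation address these, and actin would flag severe failures in individual samples. Desiccated storage at −20°C makes substantial degradation unlikely.

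False positives could arise when material from a heavily infected card passes to the next, particularly with such a sensitive target. Cleaning the punch reduces that risk, extracted blank cards monitor it, and no-template wells cover reaction setup. Repeating discordant samples helps with sporadic signals, though some discordance is expected at very low densities. Deletions that undermine HRP2 rapid tests do not remove this multicopy target. The assay will also detect some infections below your threshold, so positivity is not a sharp density cutoff, but your aim is approximate and the dilution series lets you interpret those weak signals.

I am fairly confident that the plan is suitable, with a low risk of materially misestimating prevalence at about the density you specify. The step most likely to fail unnoticed is recovery of scarce parasite DNA, and your extracted standards already test it directly. I would go ahead as planned.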